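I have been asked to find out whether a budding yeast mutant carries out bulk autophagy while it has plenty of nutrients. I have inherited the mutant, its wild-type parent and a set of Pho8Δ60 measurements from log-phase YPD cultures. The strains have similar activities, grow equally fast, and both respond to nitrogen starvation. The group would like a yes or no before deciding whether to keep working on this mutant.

What would a positive have looked like? The assay measures a stock of activated enzyme, which growth keeps diluting. In a simple model, the excess over background settles at flux × doubling time / ln 2. At 90 minutes per doubling, I see only about 2.2 hours of flux, so a mutant working at one-fifth of the starvation rate would give roughly a tenth of a four-hour starvation response. I could easily miss that.

Equal growth rates do not help me, since the gap shrinks while the background stays. Nor does the starvation control, because those cells barely divide. I need to stop division before I answer.

I will keep at least three cultures per strain in log phase overnight at 30 °C, including synthetic medium, where growth is slower and this approach has the most support. After diluting to OD600 0.3 and taking a starting sample, I will split each three ways. One portion gets a ninth of its volume of fresh 2 M hydroxyurea in the same medium, giving 200 mM for S-phase arrest. Another gets plain medium and is diluted to stay in log phase. The last is starved of nitrogen for four hours. Rapamycin is out, as it induces autophagy itself.

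At four and eight hours I will collect 15–20 OD units from the treated and untreated portions, following OD throughout to see growth slow. A yes means that activity per unit protein climbs in the arrested mutant while arrested wild type stays flat. If wild type climbs too, drug stress has confounded things.

I will also need a phospho-Sch9 Thr737 blot, beside starved cells, to show that TORC1 stays active. The signal should need Atg17 but not Atg19, and electron microscopy of untreated pep4Δ mutant cells can reveal autophagic bodies formed without the drug.

The precedent is one hyperactive Atg13 allele, with dilution inferred, so these checks matter. Arrested cells still gain mass, so I will not quote an absolute flux. Today my answer is "inconclusive". A flat result after arrest would be a firmer no.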